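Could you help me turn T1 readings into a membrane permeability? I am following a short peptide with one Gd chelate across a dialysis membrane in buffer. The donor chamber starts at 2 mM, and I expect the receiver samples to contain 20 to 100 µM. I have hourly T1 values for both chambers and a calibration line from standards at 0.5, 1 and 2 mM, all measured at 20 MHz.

Check the calibration first. Peptide chelates can apparently self-associate, as much as doubling their relaxivity at millimolar levels, so your line could underestimate receiver concentrations and permeability by about half. Few probes have been examined, so test yours.

Measure buffer and eight standards spanning 0.02 to 2.5 mM Gd, replicating the blank and dilute ones. For each, calculate r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM. Use one calibration factor only if these agree within error. Otherwise, read concentrations from the measured curve of rate against concentration before calculating permeability.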